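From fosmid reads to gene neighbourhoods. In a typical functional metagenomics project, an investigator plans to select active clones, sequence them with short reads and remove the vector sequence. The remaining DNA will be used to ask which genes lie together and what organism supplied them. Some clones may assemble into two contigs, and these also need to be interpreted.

Two unjoinable contigs can represent two inserts in a single circle, separated by two full vector backbones. Their sum can be an ordinary insert length, slightly over 30 kb, so joining them on size alone risks linking genes from different organisms. The arrangement is known from pEPIFOS-5 clones of cow rumen DNA, and the same precaution is sensible in other libraries.

Before claiming linkage, sequence the clone with long reads and assemble the circle with its vector intact. Seek reads that cross a complete backbone between the contigs. Wherever vector separates two inserts, annotate each and determine its taxonomy independently.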